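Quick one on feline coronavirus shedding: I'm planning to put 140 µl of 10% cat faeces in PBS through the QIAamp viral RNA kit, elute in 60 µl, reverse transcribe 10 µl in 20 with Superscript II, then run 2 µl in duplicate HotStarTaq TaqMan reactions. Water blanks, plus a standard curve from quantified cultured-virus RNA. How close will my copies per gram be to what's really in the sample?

I'll start with how much faeces reaches each step. The 140 µl of suspension contains about 14 mg. A sixth of the eluate goes into reverse transcription and a tenth of that into PCR, so each well represents about 0.23 mg. One copy per well therefore means roughly 4,300 copies per gram, provided the sample behaves like the standard.

That last assumption worries me. Faeces contain bile salts, complex polysaccharides and other inhibitors that can accompany RNA through a silica column, and this kit is intended mainly for cell-free fluids and has no dedicated stool inhibitor removal step. The eluate then makes up half of the reverse transcription reaction, so Superscript II meets those substances at only a twofold dilution. The PCR gets a further dilution, but cannot recover cDNA that was never made. Clean cultured-virus RNA escapes this problem, water blanks cannot show it, and duplicate wells will agree because they share the same cDNA. A twofold loss would hardly matter for shedding measured in logs, but at this loading I think tenfold or greater losses in some samples are quite plausible.

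I also expect some virus to be lost with the solids and some RNA on the column. If the standard is added as purified RNA, neither loss is corrected. That probably costs a further factor of a few, in the same direction.

So I expect your copies per gram to be too low, by an amount that varies between samples and may reach one or more orders of magnitude, with weak shedders potentially reading negative. The actual size needs testing. I would reverse transcribe the eluate neat, at 1:10 and at 1:100, each with a known RNA spike, and quantify where the spike recovers and dilution-corrected values agree. I would also add an unrelated RNA virus before extraction to measure overall recovery. Diluting only the cDNA would miss inhibition of reverse transcription.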